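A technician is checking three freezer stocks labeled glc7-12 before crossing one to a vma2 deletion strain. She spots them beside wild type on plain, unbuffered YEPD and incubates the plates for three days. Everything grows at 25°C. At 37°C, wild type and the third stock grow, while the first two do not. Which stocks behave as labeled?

A spot appears when cells keep dividing, which requires the essential phosphatase Glc7. Growth of glc7-12 therefore depends on whether the temperature disables it and whether the medium compensates. YEPD buffered to pH 5 does compensate, allowing growth at 37°C. These plates are unbuffered, so the usual prediction follows: the mutant should grow at 25°C and fail at 37°C.

Growth at 25°C shows that the inocula were alive, and wild type shows that the warm plate supports growth. The first two stocks thus behave as labeled. Cross either one, and genotype the third.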